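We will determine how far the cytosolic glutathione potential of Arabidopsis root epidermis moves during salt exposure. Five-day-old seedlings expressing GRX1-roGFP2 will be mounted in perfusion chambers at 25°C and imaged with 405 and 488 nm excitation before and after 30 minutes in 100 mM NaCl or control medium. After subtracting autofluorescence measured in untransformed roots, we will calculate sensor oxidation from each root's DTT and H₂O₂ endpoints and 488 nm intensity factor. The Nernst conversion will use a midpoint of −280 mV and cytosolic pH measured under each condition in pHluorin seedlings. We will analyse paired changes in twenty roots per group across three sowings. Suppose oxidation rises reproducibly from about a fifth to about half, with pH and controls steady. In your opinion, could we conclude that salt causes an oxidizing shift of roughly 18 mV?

We can start by checking the arithmetic. The sensor undergoes a two-electron reaction, so at 25°C its potential moves about 12.8 mV for each natural-log unit in the ratio of oxidized to reduced forms. One fifth oxidized gives a ratio of one to four, and half gives one to one. Multiplying 12.8 by the natural log of four gives roughly 18 mV, from about −298 to −280 mV at pH 7. Any constant error in the midpoint cancels in the difference.

Next we ask whether salt could move the signal without moving the potential. Acidification is the obvious candidate, because although the roGFP2 ratio is fairly insensitive to pH, the conversion shifts by roughly 6 mV per tenth of a unit. Here pH was measured under each condition and stayed steady, so that concern falls away. Osmotic shrinkage changes sensor concentration, but the excitation ratio largely cancels that. Autofluorescence at 405 nm is subtracted, and steady controls argue against mounting stress or illumination driving the change.

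What about calibration? Each root supplies its own reduced and oxidized endpoints, and the 488 nm factor corrects the nonlinear relation between ratio and oxidation. Both readings sit comfortably within the responsive range, where modest endpoint errors do limited damage. The fused glutaredoxin should equilibrate the sensor with glutathione well within thirty minutes, so we have good reason to read it as the glutathione potential. That potential depends on both glutathione concentration and its oxidized fraction, so we cannot say which changed. Likewise, we cannot separate ionic from osmotic effects of NaCl. The proposed conclusion claims neither.

Yes, I would go ahead as planned and conclude that thirty minutes in 100 mM NaCl causes an oxidizing shift of roughly 18 mV in the cytosolic glutathione potential of these epidermal cells. I'm fairly confident in that reading, since the remaining risk is a few millivolts of measurement uncertainty, which the word roughly already allows for.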